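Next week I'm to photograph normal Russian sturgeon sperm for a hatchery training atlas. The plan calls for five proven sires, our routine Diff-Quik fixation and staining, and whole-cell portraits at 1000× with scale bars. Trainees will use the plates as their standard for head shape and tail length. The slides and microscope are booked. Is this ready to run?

These pictures will define normal form using processed cells. Anything that processing does to a reference specimen gets learned as part of the standard, however healthy the source.

Our routine would do just that. Diff-Quik swells this species' sperm heads even after fixation, for reasons unknown, and the standard schedule doesn't show tails. Trainees would learn an enlarged head as normal and might reject properly slender ones.

So I need a different stain first. No tested timing fixes both faults, and plain eosin also causes swelling. I'll order Spermac, which shows head and tail at roughly their electron microscopy dimensions. The smears will get 5 minutes in fixative, 15 minutes drying at 37 °C, and 1 minute each in A, B and C, with a rinse after each. I'll check for rounding before taking the portraits.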